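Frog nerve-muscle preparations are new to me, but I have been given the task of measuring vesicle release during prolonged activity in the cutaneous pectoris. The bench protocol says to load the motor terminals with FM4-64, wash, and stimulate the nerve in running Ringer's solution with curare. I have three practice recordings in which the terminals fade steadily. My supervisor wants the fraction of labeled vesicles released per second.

I can equate fractional dimming with fractional release only if one fusion empties a vesicle of dye. Running Ringer's does not assure that. It sweeps away free FM4-64, while the slowly departing, membrane-bound portion can be internalized again. Should half stay behind, my answer would be about half the truth.

My plan is to wash in roughly 1 mM Captisol and keep this scavenger running with the curare during rest and every train. Having it there while vesicles fuse matters most.

I cannot assume that a hippocampal method transfers to frog, especially as reports conflict. I will measure FM4-64 loss both with and without Captisol, then repeat with Captisol and FM2-10, which leaves membranes far sooner. Matching rates for the two dyes with scavenger would suggest complete unloading. Faster FM2-10 loss would send me back to improve clearance.

After that, I will destain fully, subtract the leftover signal and scale to baseline. Each interval's loss per second, divided by its starting fluorescence, gives the number my supervisor wants.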